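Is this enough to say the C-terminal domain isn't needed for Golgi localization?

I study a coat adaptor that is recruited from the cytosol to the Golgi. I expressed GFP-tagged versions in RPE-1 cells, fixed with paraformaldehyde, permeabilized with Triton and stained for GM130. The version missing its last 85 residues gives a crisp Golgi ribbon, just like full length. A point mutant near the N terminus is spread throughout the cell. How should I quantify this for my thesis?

Most people would start by calculating colocalization with GM130 in those images. That only describes the protein left on the coverslip. Fixation followed by detergent can remove much of the soluble pool, so a construct that has lost most of its targeting may still give a crisp ribbon.

Your point mutant does not validate the assay, because two similarly defective constructs can look quite different after processing. Fixation or permeabilization can also erase real localization, so that mutant needs retesting too.

What you need is the Golgi's share of total fluorescence in live cells:

1. Express each construct at comparable, near-endogenous levels. Include free GFP as a baseline for cytosol overlapping the Golgi.
2. Apply 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
3. Collect live confocal images at 37°C, capturing faint cytosol while keeping the Golgi unsaturated.
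4. Mask the Golgi from the ceramide channel alone, starting at the image mean plus five standard deviations. Outline cells using the GFP channel's mean as the threshold. Inspect the masks, adjust if necessary, and apply one rule to everything.
5. Subtract background. For each cell, percent targeted = 100 × summed GFP inside the Golgi mask / summed GFP in the whole cell.
6. Measure roughly 20–30 cells per construct across independent transfections. Compare with full length, which may itself have only about a tenth at the Golgi.
7. Inactivate the endogenous adaptor and test rescue of Golgi structure and cargo transport. Pelleting with crude membranes does not establish Golgi targeting, and a low live value does not prove zero binding.

Reports on these artifacts are mixed, so compare each of your constructs live and after processing. Until then, write: "The truncation is detectable at the Golgi after fixation; whether the domain is required for efficient targeting remains unresolved."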